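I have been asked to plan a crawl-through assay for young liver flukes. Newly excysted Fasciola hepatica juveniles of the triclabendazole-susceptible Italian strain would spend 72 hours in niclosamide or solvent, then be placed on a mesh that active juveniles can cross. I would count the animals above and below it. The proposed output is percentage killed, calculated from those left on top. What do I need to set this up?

I should stain the flukes left on top before calling any dead. Crossing requires movement, and niclosamide immobilises cultured juveniles of this strain while most still stain as alive at three days. Mesh counts would greatly exaggerate killing, so I will report them as inhibited movement.

I will collect the retained flukes into wells and wash them three times with phosphate-buffered saline at 37°C. Each well gets 60 µL containing 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness. Green-only flukes are viable, red-only flukes are dead, and ambiguous ones are listed separately. Solvent and killed controls get identical handling, with 40 µM triclabendazole for 72 hours as my first attempt at the latter.

My benchmate asks, "Can you trust the colours after all that handling? What if they fail?"

I trust them only if solvent flukes are green and killed controls red, and even then they cannot predict recovery. If they fail, I will first try staining parallel wells without mesh transfer. I will record survival as "not determined" until the controls pass, then credit only deaths above solvent across replicates.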